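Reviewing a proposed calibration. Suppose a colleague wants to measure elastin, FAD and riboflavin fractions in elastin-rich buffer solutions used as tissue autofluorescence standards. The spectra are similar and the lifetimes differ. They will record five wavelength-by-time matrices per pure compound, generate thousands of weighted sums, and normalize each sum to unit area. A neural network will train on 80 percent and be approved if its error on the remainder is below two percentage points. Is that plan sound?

The plan needs changing, because this network could pass while all but missing a minor component in real solutions.

1. Replace the approval test with three to five pipetted mixtures, including one with a minor component and one where elastin does not dominate. Reserved sums cannot show how real solutions differ from sums.
2. Build the training sums from background-corrected references divided by concentration. Leave channel scaling until afterward, so each compound contributes its proper brightness.
3. Exclude dim channels and divide each surviving decay by its peak, in both training and measured data. The intensity pattern across wavelengths probably misleads the network, and decay shapes can suffice. This can reduce errors from about ten points to about one, though those sizes come from one spectrometer.
4. Train both normalizations with and without dim channels, since each change's contribution is unknown. Compare them on the pipetted mixtures.
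5. Approve the winner only after it recovers a fresh mixture. Retain unit-area normalization if it is accurate across the working range, and otherwise use step 3.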